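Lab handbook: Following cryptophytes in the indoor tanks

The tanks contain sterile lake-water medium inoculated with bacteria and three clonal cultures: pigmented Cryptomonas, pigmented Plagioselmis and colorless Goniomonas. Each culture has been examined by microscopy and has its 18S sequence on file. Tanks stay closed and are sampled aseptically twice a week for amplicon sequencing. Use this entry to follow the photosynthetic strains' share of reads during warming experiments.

Most people would first drop Goniomonas and plot the other two genera, and that is correct for these tanks. The approach can fail in natural water, where uncharacterized cryptophytes without chloroplasts appear to be classified with photosynthetic relatives. There, the curve must come from cells scored for plastids. Here, every cryptophyte descends from one of three known clones, so a sequence identifies a cell of known pigmentation.

1. Match reads to the three reference sequences, because these tie each read directly to a strain.
2. Review blanks and unmatched reads as usual, so that contamination or sample swaps are caught.
3. Add the Cryptomonas and Plagioselmis reads and divide by all eukaryotic reads. Goniomonas stays out of the numerator because it is the only heterotrophic cryptophyte present.
4. Plot each tank separately against time, since the tank is the unit of replication.
5. Label the axis as relative 18S abundance, because strains differ in gene copies per cell.

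No additional plastid scoring is needed.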